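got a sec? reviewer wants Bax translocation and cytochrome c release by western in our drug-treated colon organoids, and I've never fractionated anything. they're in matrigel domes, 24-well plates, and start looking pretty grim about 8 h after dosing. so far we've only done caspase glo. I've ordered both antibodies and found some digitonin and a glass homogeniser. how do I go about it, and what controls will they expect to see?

Use the digitonin, since homogenising can itself release cytochrome c. Try 0, 2, 4 and 6 hours, before they disintegrate.

Pool 6 to 12 domes per condition, remove Matrigel with cold recovery solution and dissociate briefly to small clusters. Without freezing, incubate for 10 minutes on ice in 100 µl isotonic sucrose buffer with protease inhibitors and digitonin. Spin at 1,000 × g for 5 minutes, clarify the supernatant at 15,000 × g (cytosol) and lyse the first pellet in RIPA (mitochondria-containing fraction).

First titrate digitonin (0.01 to 0.05%) on untreated organoids, aiming to release GAPDH but no cytochrome c.

They'll expect vehicle, a staurosporine positive control, whole lysate, GAPDH and COX IV on both fractions, and three replicates. Dosing alongside 20 µM Q-VD-OPh preserves cells without blocking intrinsic cytochrome c release.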